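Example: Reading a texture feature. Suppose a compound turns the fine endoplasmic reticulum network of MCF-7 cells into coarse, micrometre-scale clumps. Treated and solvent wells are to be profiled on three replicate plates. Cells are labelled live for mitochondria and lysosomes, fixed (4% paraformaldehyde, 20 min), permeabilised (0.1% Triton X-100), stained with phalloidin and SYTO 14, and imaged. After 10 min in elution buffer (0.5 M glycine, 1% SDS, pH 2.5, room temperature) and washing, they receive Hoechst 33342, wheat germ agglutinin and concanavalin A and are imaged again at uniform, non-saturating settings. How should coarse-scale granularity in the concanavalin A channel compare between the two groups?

The step worth examining is the elution, because concanavalin A reports on the ER only after the cells have met acid and SDS. At 1%, SDS is about 35 mM, well above its micellar concentration, and it will cross a cell in seconds, so it neither runs out nor misses the interior. It will remove much of the lipid that Triton left. However, concanavalin A binds glycans on proteins, and twenty minutes in 4% paraformaldehyde ties those proteins into a crosslinked scaffold. Reversing that fixation substantially takes heat or many hours, against your ten minutes at room temperature, and N-linked glycans also withstand such mild acid. The lectin arrives after washing, so it escapes the denaturing conditions.

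Some swelling or protein loss is possible, but to erase your difference it would have to disperse material over micrometres, or create equally large clumps in the solvent wells. Local distortion of a fixed scaffold is likely to be far smaller, and both groups receive the same treatment.

Resolution also works in your favour. ER tubules are roughly 50 to 100 nm wide, against optical resolution of roughly 300 to 600 nm, so the normal network appears as fine texture or haze. Clumps of 1 to 3 μm span several resolution elements, and your non-saturating settings preserve their contrast.

You should therefore see higher coarse-scale granularity in treated wells on all three plates, usually with a smaller share of signal at the finest scales. Use your pixel size and any subsampling to identify the granularity bins matching the clump diameter, where the increase should be largest.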